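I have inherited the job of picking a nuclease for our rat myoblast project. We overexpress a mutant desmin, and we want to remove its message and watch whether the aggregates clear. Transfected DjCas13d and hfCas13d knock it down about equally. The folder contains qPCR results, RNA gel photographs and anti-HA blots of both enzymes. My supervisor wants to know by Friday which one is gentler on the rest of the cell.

What I need is a measure of damage to bystander messages, and the folder has none. The gels cannot even eliminate a candidate, because hfCas13d sometimes cuts rRNA while sparing most transcripts, and DjCas13d can upset hundreds of genes with its ribosomal bands untouched. Loss of the nuclease's own protein does not track that damage reliably either.

So I will supply a bystander, an mCherry cassette in a backbone shared by both enzymes. Each gets four wells with the desmin spacer and four with a non-targeting spacer, on its own direct repeat. After 48 hours I will photograph everything at one exposure, subtract background, and divide each enzyme's desmin-guide signal by its own control signal. Provided knockdown still matches, the ratio closest to one wins. I will test the gap with the enzyme-by-guide term of a two-way ANOVA.

Our overexpressed target suits this assay, since its agreement with sequencing is established only for very abundant transcripts. I cannot assume that carries over perfectly to rat muscle cells, so a close result goes to triplicate RNA-seq.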